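An enzyme engineer naturally assumes that the product reveals the enzyme's preference. But an enzyme redesigned to use a different building block can keep making the old product, because its bacterial host supplies little of the new block and plenty of the old. Raising the scarce supply shifts the output. Whenever supply goes unmeasured, a shortage can be read as a property of the thing being tested.

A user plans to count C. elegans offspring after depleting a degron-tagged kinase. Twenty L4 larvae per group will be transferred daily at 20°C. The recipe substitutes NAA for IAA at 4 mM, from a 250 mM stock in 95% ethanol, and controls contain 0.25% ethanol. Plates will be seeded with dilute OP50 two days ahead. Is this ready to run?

The food must grow on the treated agar, and nobody is checking how much results. Short supplies limit output even when the machinery is sound. Here the lawn corresponds to the building block and the brood to the product, so underfeeding could make the kinase seem necessary for fertility.

We would revise the plan first. At 4 mM, NAA from ethanol, like IAA, supports poorer lawns than its potassium salt, K-NAA, from water. This rests on qualitative evidence, and whether acid form or solvent is responsible is unknown, so control both. Your treated plates contain 1.52% ethanol, and your controls should too. Compare identically seeded lawns, including K-NAA with and without that ethanol, and feed equal amounts of concentrated bacteria if they differ. Then pilot brood counts on both K-NAA and IAA, with solvent and untagged controls. Their phenotypes can differ and neither is consistently superior, so an unchanged brood on just one would not clear the kinase.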